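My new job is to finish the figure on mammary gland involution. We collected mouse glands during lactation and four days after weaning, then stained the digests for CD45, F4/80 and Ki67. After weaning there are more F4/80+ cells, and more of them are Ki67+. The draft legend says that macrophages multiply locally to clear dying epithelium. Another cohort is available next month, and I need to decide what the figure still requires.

The legend assumes that the accumulating cells and the cycling cells are the same. F4/80 cannot establish that, because monocyte-derived dendritic cells express it too. In cold brown fat, transcripts point to dendritic cells as the main dividers. That is limited evidence from another tissue, and mammary macrophages may really proliferate, so I need a fresh test.

An isotype control would be no help, since the staining is real. Tracing monocytes would also leave the question open, as they generate both cell types.

Next month I will pulse with EdU for two hours at both stages. After excluding eosinophils and monocytes, I will define macrophages by CD64 with MerTK, and look among the remaining cells for CD11c+MHCII+ dendritic cells, adding CD11b and CD209a. I will obtain counts per gland and labelled fractions for each, then back-gate the EdU+ events to see where they fall.

I can claim local multiplication if macrophage labelling still rises with dendritic cells removed. Until then, both the count and Ki67 panels will say "F4/80+ myeloid cells".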